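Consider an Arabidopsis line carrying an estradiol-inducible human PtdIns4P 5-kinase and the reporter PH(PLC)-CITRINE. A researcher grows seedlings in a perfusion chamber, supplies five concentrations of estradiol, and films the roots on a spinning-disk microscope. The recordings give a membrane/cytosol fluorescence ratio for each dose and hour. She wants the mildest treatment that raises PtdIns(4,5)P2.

The treatment must be chosen from lipid measurements. In Arabidopsis roots, PH(PLC) can remain cytosolic through a massive kinase-driven rise in PtdIns(4,5)P2, so the recordings may make an effective dose look inactive. Competition from endogenous proteins and rapid turnover are possible, unproven explanations. A faster camera remedies neither.

For each dose and time, prepare induced and mock samples of the line and its parent, with at least three replicates of three seedlings. Label for about 20 hours with 10 µCi of ³²P-orthophosphate per sample, timing induction to end at harvest. Separate the extracted lipids by thin-layer chromatography and quantify them by phosphorimaging. Express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid, then divide induced by mock values.

Choose the lowest dose and shortest exposure at which PtdInsP2 and the PtdInsP2/PtdInsP ratio reproducibly exceed the parent's response. Brevity matters because root defects can appear within 12 hours. The microscope can supply supporting evidence if used to follow the PtdIns4P sensor PH(FAPP1), which leaves the plasma membrane as substrate is consumed.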